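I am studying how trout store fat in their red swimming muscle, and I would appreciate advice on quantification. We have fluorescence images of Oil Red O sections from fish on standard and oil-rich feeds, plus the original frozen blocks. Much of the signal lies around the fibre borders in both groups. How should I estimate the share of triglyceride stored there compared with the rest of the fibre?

The natural first move is to divide border staining by whole-fibre staining. However, Oil Red O can inflate that share, possibly by hiding droplets and staining membrane lipids, even in immaculate sections. Stain adjacent fixed sections with BODIPY 493/503 and image within a day. For each dye, calculate 100 × border stained area / total stained area, using 2 µm and 5 µm bands. The sparse evidence favouring BODIPY comes from human muscle, so check disagreements by electron microscopy. Until confirmed, describe your result as the distribution of staining only.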